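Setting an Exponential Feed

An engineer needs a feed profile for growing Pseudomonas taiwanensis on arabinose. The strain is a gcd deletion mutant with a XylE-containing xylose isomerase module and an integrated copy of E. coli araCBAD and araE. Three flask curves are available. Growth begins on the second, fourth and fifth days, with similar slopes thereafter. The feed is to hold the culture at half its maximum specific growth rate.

The feed follows F(t) = F₀ exp(μt), where F₀ is the initial flow and μ is the chosen growth rate. Halving the average flask slope would give an unreliable μ, because late, scattered growth suggests that mutants produced those slopes. A fresh inoculum might stall while sugar accumulated.

The strain must therefore be settled first. In this background, araE can hinder arabinose growth even at one copy with native control, and araCBAD is sufficient without it. This has not been every laboratory's experience and should be verified locally.

Purify colonies from each flask and retest them on arabinose. Sequence the cassettes of those that start promptly. Independent stops or frameshifts in one gene mark it for removal. If that gene is araE, install araCBAD alone in the unevolved xylose parent, and follow several clones on arabinose and glucose for up to a week. Accept the rebuild when both its lag and its slope of ln(OD) against time match the isolates. Bank that strain, and set μ to half its rate on arabinose.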